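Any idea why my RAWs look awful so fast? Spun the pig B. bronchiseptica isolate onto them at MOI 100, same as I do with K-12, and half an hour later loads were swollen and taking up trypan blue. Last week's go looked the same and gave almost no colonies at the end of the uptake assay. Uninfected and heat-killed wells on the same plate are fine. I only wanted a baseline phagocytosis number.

Your isolate is most likely killing them through its type III secretion system. B. bronchiseptica injects the effector BteA, which causes rapid swelling and necrosis, and spinning on at MOI 100 hits nearly every cell at once. That fits the healthy heat-killed wells and explains the missing colonies, since leaky cells admit antibiotic and wash away.

For a baseline phagocytosis number, I'd use fluorescently labeled, heat-killed bacteria at MOI 10 to 20 for 30 to 60 minutes. Use pHrodo, or FITC with trypan blue quenching, and prepare K-12 the same way. Include a cytochalasin D control at about 5 µM to establish background. Heating can alter the bacterial surface, so report this as uptake of killed bacteria.

If you need live counts, try MOIs of 10 and 100 without spinning, for 30 to 60 minutes. Keep the gentamicin step to 30 minutes to limit damage, and start at 1 mg/mL, since the usual E. coli dose may leave enough survivors to swamp the few internalized bacteria. Your isolate may need less, so find the lowest dose that leaves no colonies from a full inoculum without cells, washing before plating. Check trypan blue or LDH release after the antibiotic step too, and pick a condition that matches uninfected wells.

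If even those are toxic, lower the MOI and time further, or grow the inoculum with 50 mM magnesium sulfate to switch off the Bvg regulon, although this also removes adhesins that affect uptake. A borrowed secretion-deficient bscN mutant and its parent would be the cleaner test of the cause.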